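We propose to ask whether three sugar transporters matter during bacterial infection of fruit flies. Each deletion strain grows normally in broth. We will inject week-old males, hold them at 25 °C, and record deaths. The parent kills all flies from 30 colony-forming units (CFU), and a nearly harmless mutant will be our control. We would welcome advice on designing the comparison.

Review: I am struck by how little input gives you the maximum outcome. When a test is that easy to pass, weak and strong performers can earn the same score. Immunologists see this with white blood cells, which readily swallow beads with either of two coatings when fed by pipette, possibly because contact is forced. Mixed freely with the beads, they take up one kind much less efficiently.

Your easy test would be a dose that kills every fly. A somewhat weakened mutant probably still overruns the defenses, and you would dismiss a transporter that contributes. Detecting the nearly harmless control says nothing about your sensitivity to smaller losses.

With so lethal an organism, even a few dozen cells can saturate the assay, so please test just under the fully lethal dose before calling any transporter dispensable. Start with 10 and 30 CFU, adjusting until the lower dose leaves 5–10% of parent-infected flies alive. Use over 50 flies per group for about four days, and compare each mutant with concurrent parent by log-rank test at each dose. Plate every inoculum, since a small shortfall can mimic attenuation.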